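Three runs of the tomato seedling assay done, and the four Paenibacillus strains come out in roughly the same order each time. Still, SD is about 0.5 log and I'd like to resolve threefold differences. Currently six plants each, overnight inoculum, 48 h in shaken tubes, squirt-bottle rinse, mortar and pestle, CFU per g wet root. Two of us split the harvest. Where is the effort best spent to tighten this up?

Standardize the rinse and harvest first, since squirt bottles and mortars vary with the operator. Your consistent ranking suggests the assay is sound.

- Use three 30-second washes in 10 mL saline at a fixed shaker speed, then bead-beat for a set time.
- Give each person one step for all plants, or split every strain equally between you.
- Size-match seedlings, and report CFU per root too, because tiny wet weights are noisy.
- Wash the inoculum and match its OD.

At SD 0.5, detecting threefold with 80% power takes about 18 plants per strain, versus eight at SD 0.3, before correcting for multiple comparisons. You already have 18, so analyze log counts together with run as a block, plus operator if recorded. You may have your answer already.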